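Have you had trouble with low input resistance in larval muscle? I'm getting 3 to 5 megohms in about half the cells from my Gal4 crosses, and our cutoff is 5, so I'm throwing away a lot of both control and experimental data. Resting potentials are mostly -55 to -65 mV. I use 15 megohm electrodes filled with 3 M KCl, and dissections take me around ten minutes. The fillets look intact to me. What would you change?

My first bet is a leak from subtle dissection damage or impalement, both common in fillets that look intact. Healthy muscle 6 often measures only 5 to 10 megohms, so a small leak takes it below your cutoff. Ten minutes is a reasonable dissection time, but try stretching less, pinning only until the body wall lies flat. Dissect in cold, calcium-free or low-calcium HL3, keep the forceps off the ventral muscles, and record from A3 or A4 within about 30 minutes.

Your electrodes are reasonable, though 20 to 25 megohm tips may seal better. Enter the middle of the fibre with minimal buzzing and wait a minute before measuring. Use a pulse of about -1 nA for 500 ms, and check the bridge, since overcompensating by just 2 megohms would turn a 6 into a 4.

The other serious candidate is the Gal4 background. If all your crosses share a muscle driver, strong expression could be affecting controls and experimentals alike, particularly at 29°C. To separate these causes, spend one session alternating wild-type and driver-only larvae reared together. If only the driver larvae are low, rear at 25°C or change drivers. If both are low, look at the pattern. Resistance that climbs after entry suggests impalement leak, low values near pins or cuts suggest damage, and uniformly poor preparations call for fresh saline at pH 7.2. Check the recipe too, as low-magnesium, low-calcium salines tend to give leakier cells than standard HL3. Warm rearing may itself lower resistance, so if you use 29°C or above, try a batch at 25°C even when wild type is low too.

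Finally, large fibres naturally have lower resistance. If stable cells at -65 mV with normal minis still read 4 megohms, they are probably healthy, and your cutoff may be selecting for small muscles. In that case, I'd set a cutoff of 4 megohms with a resting potential of -60 mV or more negative for future experiments, apply it to every genotype, and report the resistances. If genotypes differ in resistance, two-electrode voltage clamp gives a fairer comparison.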